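A dose-response assay is meant to reveal how keenly roots sense chitin. But Medicago roots digest the long test fragment as the assay proceeds, leaving shorter, feebler ones. A weak response may therefore reflect a vanishing stimulus.

Metabolite profiling is meant to inventory a cell. Yet it can show the cofactor NADP going up when it went down, probably because its forms deteriorate and convert into each other during handling. In both cases, the mixture seems to move on before the measurement is finished.

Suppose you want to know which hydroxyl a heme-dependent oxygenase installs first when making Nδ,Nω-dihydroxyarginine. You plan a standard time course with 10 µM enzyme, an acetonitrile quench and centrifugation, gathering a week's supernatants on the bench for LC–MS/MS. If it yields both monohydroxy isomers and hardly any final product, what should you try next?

More enzyme is tempting, but your product, like the chitin fragment, may have been present and then lost. Its remains would inflate the monohydroxy signals, disguising an efficient, ordered enzyme as a weak, unselective one.

Dihydroxyarginine does not survive a week at room temperature, and probably returns to monohydroxyarginine without enzymatic help. An inhibitor can protect chitin, but here, as with NADP, you need fresh samples. Repeat the reaction and inject each supernatant promptly. Then age it on the bench with an internal standard, remeasuring after hours, a day and a week. Identify which isomers accumulate as the dihydroxy product drains away before deciding which nitrogen comes first.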